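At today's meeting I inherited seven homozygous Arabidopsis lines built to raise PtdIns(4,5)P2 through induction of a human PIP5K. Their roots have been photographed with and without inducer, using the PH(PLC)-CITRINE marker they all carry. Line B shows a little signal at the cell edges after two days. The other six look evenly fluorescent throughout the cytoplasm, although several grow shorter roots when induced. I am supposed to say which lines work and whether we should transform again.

I cannot call any of these a failure yet. A root can be loaded with PtdIns(4,5)P2 while PH(PLC)-CITRINE stays in the cytosol, and plenty of free sensor is no guarantee that it would bind. Line B may not even be the strongest. Short roots do not tell me lipid levels either.

What I need is biochemistry on all seven and their parent. We have no isotope room, so I will ask a collaborator to label six-day-old seedlings, three per sample, with 10 µCi of ³²P-orthophosphate for about 20 hours. Induced and mock treatments each need three replicates or more. After extraction, thin-layer separation and phosphorimaging, I will normalize PtdInsP2 and PtdInsP to total labeled phospholipid.

A line works if its mock levels resemble the parent's and induction reproducibly lifts both PtdInsP2 and PtdInsP2/PtdInsP beyond the parent's response. I will start with a twofold threshold, which is unvalidated, and revise it against my scatter.

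For microscopy, PH(FAPP1) leaving the plasma membrane would back up kinase activity without ranking lines. Retransformation can wait for the lipid numbers.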